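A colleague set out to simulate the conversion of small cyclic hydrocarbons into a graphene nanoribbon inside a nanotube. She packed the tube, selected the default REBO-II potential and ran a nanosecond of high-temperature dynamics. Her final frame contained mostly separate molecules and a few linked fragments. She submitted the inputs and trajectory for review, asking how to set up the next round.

The likely obstacle is hydrogen that stays bound and blocks fusion. Heating beyond 3000 K would destabilize the tube, so weaken the C–H bond instead, but only modestly. Hydrogen also caps the ribbon's edges, and losing too much favors cages and inner tubes.

1. In the C–H attraction, B·exp(−βr), change only β, from 1.4344 to 1.54 Å⁻¹. The isolated bond energy falls from 4.53 to about 3.8 eV. Never delete released hydrogen, which must be free to reattach.

2. If you prefer another modification, confirm that V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr), with the C–H parameters, has a well about 3.7–4.0 eV deep. Cutting B by 20% already overshoots, to about 3.2 eV.

3. Load a flexible, periodic (18,0) tube with about 33 guest carbons per nanometer. Add Lennard-Jones interactions between wall and guest carbons, with ε = 0.00284 eV and σ = 3.4 Å.

4. Use NVT dynamics with a 0.1 fs step and 0.01 ps damping. Heat at 100 K/ps to 3000 K, hold for 1 ns and minimize.

5. Repeat for β from 1.50 to 1.57 in increments of 0.01, since the window may be only one or two increments wide. Select for many hexagons together with a small mean distance of guest atoms from their best-fit plane. Hexagons alone could indicate a cage.

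6. Inspect the product, aiming for a mean distance of about 0.6–0.8 Å and roughly 0.3 bound hydrogens per guest carbon. Raise β if hydrogen-rich fragments remain, and lower it if bare edges curl. If fusion still fails, run once without hydrogen. Fused rings then implicate C–H chemistry.

Sensitivity to packing is untested, so try several arrangements, and rescan if the diameter, loading, temperature or duration changes. This catalyst-free model is tuned to a known product and cannot establish real rates, mechanisms or product preference.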